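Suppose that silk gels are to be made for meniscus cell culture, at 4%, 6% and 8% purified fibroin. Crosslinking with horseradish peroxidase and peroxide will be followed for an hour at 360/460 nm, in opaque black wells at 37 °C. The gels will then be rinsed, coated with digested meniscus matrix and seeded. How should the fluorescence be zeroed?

Light leaking between wells is a common concern, but opaque walls prevent it. The recipe also includes a tissue extract that can share the product's detection channel. Such bystanders get measured as product, much as unidentified ultraviolet absorbers make bacterial spores seem to hold dipicolinic acid that they lack.

Meniscus matrix dims for about ten minutes under peroxidase and peroxide, further at higher peroxide doses, so a starting baseline can understate crosslinking in blends. To do that, however, it must be in the well during measurement. Here it arrives after the final reading.

Use ordinary baseline subtraction. Read each well just before peroxide, immediately afterwards and at least every five minutes. Subtract the pre-peroxide value, or the first reading after addition if dilution is appreciable, and compare the three silk curves directly.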